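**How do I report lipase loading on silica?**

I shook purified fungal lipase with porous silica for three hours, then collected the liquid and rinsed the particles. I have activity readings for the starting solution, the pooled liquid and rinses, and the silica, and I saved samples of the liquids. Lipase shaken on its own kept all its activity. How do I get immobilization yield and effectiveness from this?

**Best answer:** Measure protein in those liquids, blanking with buffer shaken with silica. A shaken carrier can inactivate lipase that stays dissolved, which your silica-free control cannot reveal. Counting that loss as binding could double your yield and halve your effectiveness, though the size varies by system.

Check for precipitate, then subtract total protein in the liquid and rinses from starting protein to get bound protein. Yield is bound protein divided by starting protein. Effectiveness is the silica's total activity divided by (bound milligrams × starting units per milligram).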